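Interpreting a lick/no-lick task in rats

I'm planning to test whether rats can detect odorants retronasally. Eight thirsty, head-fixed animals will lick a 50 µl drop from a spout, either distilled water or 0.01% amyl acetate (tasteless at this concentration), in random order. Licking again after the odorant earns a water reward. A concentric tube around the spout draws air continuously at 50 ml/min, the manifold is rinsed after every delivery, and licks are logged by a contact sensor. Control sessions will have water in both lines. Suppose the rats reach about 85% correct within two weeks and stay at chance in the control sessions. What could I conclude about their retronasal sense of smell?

Lick/no-lick testing with drops is best suited to tastants such as salt and sucrose, which stay in solution and reveal nothing until the tongue touches them. Amyl acetate lacks that property. It escapes readily from water, and a 0.01% solution has an equilibrium headspace of very roughly 100 ppm or more, orders of magnitude above what rats can smell. The drop sits just below the nostrils, so a retronasal interpretation depends on the suction capturing virtually all its vapour.

A flow of 50 ml/min is unlikely to manage that. A resting rat breathes roughly 200 ml/min, and inspiratory flow during sniffing is several times higher. The tube removes less than 1 ml each second, and its pull falls steeply with distance. The nose can therefore outcompete it, especially as licking spreads the drop, and even a thousandfold dilution would probably leave a usable cue.

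Water in both lines tests for valve sounds and pressure differences, but it removes odour from both routes at once. Rinsing limits carryover without affecting vapour from the current drop.

The result would show that rats detect amyl acetate, probably by smell, but it would not establish retronasal detection, because ordinary sniffing could explain the whole 85%. Suction should be raised to several litres per minute, with a check that the drop stays in place. Probe trials should then present the drop at its usual position while preventing tongue contact. Chance performance on those trials, with accurate responding after the drop enters the mouth, would support a retronasal route.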